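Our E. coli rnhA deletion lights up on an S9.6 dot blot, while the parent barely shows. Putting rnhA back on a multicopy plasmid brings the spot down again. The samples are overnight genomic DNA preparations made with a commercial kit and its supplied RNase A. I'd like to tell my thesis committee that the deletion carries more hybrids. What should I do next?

First establish what is lighting up. S9.6 also detects double-stranded RNA left by RNase A, and this can climb in a mutant and drop upon complementation, just as hybrids would.

Treat paired 300 ng aliquots from all three strains with 2 units of RNase III, adding RNase H to one of each pair. After three hours at 37°C, clean them up and blot equal amounts side by side. Expect almost nothing from the double digest. Subtract it from its partner, and show your committee only those differences as hybrid.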